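A fat droplet in yeast has only so much surface. Attach one enzyme of a pathway to it and output can rise. Attach a second, helpful by itself, and output can fall, probably because the two compete for room.

Likewise, a mass spectrum gets only one best match in a peptide search. Add unreliable sequences to the database and impostors take matches from real peptides. The mechanisms differ, but both additions take something away from what was already working.

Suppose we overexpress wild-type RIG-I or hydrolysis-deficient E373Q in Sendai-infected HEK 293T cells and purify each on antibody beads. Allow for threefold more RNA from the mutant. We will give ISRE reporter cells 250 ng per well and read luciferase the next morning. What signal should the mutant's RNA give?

Answering one-third assumes that the extra cargo displaces nothing, which is unsafe whenever carriers are limited. RIG-I is our droplet, or our spectrum. Without hydrolysis to dislodge it, it is probably monopolised by plentiful host RNA, and viral RNA goes uncollected. One-third will be too high, and you might mistake the real result for a failed preparation.

The analogies cannot supply the size of the drop, but for E373Q you should expect essentially no stimulation, while wild-type RNA works clearly. Define background with an RNA-binding mutant, dilute the wild-type RNA until its signal disappears, and use that detection limit to put an upper bound on the mutant's activity.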